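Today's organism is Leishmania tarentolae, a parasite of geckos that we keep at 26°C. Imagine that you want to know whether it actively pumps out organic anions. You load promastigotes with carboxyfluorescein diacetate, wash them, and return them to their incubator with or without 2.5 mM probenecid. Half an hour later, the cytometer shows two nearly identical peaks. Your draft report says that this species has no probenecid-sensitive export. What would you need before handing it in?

You would need to try it warmer. We chose 26°C because the cells grow well there, which says little about where a pump is easiest to see. An inhibitor stands out only if the controls lose appreciable dye. In the related Trypanosoma cruzi, expect several times more cells to show inhibition at 37°C than at growth temperature, probably because warm controls empty faster. That may not carry over to our species, so pilot 37°C and 26°C side by side.

Your dose may also be low. Titrate around the T. cruzi values of 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, the most ABCC-selective of these. Going much higher risks toxicity.

First, prepare energy-depleted cells with 60 minutes in 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS. They and their controls stay in PBS, while the transport inhibitor tubes and their controls use RPMI.

Second, load a million cells with 5 µM carboxyfluorescein diacetate for 30 minutes at each temperature, with inhibitor or vehicle. Put an aliquot on ice.

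Third, spin at 1,000 × g for 10 minutes, resuspend in prewarmed dye-free medium with the same inhibitor, and allow 30 minutes of efflux at that temperature.

Fourth, spin again, resuspend in cold PBS, and hold on ice until acquisition.

Now gate at each matched control's 95th percentile and subtract its positive percentage. Using medians, treated over control gives your inhibition index, and after loading over after efflux gives your efflux index. Compare media with and without glucose too, since fuel should raise the efflux index.

Check viability for every treatment at 37°C, because a gecko parasite may tolerate heat poorly. Read the iced aliquots to see whether brighter cells simply loaded more. If inhibition survives those checks, you can report ABCC-like activity, although the transporter remains unidentified.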